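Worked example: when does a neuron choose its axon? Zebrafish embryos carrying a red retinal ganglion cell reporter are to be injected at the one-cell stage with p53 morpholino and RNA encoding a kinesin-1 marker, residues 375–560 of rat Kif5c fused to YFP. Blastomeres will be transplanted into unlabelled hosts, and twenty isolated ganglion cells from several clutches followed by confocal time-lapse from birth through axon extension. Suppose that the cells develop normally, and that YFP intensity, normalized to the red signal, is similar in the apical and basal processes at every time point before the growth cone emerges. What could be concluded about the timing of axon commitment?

I am tempted to read equal YFP in the two processes as evidence that the neuron has not yet chosen, so I need to ask why this marker reports axon identity at all. The standard reporter, developed in cultured hippocampal neurons, is Kif5c residues 1–560. It retains the motor domain and dimerisation region but lacks the autoinhibitory tail. It therefore walks constitutively along microtubules and accumulates in the neurite whose tracks it favours.

Does this construct have those properties? The motor domain occupies roughly the first 335 residues, followed by the neck. Residues 375–560 are essentially stalk, with neither the ATPase nor the motor's microtubule-binding surface. I would expect this fusion to diffuse through the cytoplasm. Normalised to a red signal that tracks cell volume, it would look similar in both processes whether or not one was already committed.

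Could the fragment hitch a ride by pairing with endogenous kinesin-1? Some pairing is conceivable, but a large share would have to join active motors to produce selective accumulation above the free pool. Such pairing would not recreate the constitutively active two-headed reporter, so I cannot rely on it. Normal development tells me that the fragment is tolerated, but says nothing about whether it reports polarity.

I could therefore conclude nothing about the timing of commitment from the equal signals. The movies would show when and where the growth cone appears, but commitment could have happened well before that. I would check the plasmid sequence in case 375–560 is a description error, then repeat with Kif5c(1–560)–YFP, keeping the motorless fragment as a negative control. After confirming that the active reporter accumulates in established ganglion cell axons, I would ask when it first becomes stably enriched in the basal process relative to growth cone emergence.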